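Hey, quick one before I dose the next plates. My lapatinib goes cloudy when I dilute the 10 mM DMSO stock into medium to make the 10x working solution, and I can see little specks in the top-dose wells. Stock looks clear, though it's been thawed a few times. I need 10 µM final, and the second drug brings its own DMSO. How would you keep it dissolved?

Skip the 10x in medium. That's 100 µM lapatinib in 1% DMSO, well beyond its solubility, and the specks are probably carried-over precipitate.

1. Take a fresh aliquot if possible, since DMSO absorbs water with repeated opening. Warm it to 37 °C for five minutes and vortex.
2. Make the dose series in neat DMSO at 1000x, with 10 mM at the top.
3. Dispense directly if you have the equipment (50 nL into 50 µL). By hand, add 2 µL to 2 mL of warm, serum-containing medium while mixing, add the second drug, and promptly replace the medium on the cells.
4. Match DMSO in every well, including single agents and controls. Two drugs at 1:1000 give 0.2%, which most lines tolerate.

If you can't replace the medium, make a fresh 2x (20 µM) in complete medium and add an equal volume. Avoid PBS or serum-free intermediates, since serum protein helps keep lapatinib dissolved.

Check a cell-free top-dose well under the microscope after an hour at 37 °C, and again tomorrow. If crystals persist, test each drug alone, then remake the stock or lower the top dose to 5 µM. Don't filter cloudy solutions, as that removes drug, and exclude the earlier speckled wells because their dose is unknown.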